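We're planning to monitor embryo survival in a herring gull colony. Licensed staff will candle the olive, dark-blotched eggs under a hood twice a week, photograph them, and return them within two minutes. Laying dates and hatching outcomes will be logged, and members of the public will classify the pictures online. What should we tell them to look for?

**Best answer:** People will mention chilling, but two minutes is too short for much cooling.

I'd think harder about asking newcomers to see through camouflage. A pattern that breaks up slender shapes can make something present seem missing. If you adopt the familiar instruction to look for veins, the blotches may hide them and make the colony's mortality look worse than it is.

In crested ibis photographs, vessels are a weak guide, probably because of shell markings and image quality. The better cue there is the air-cell margin at the blunt end: well defined suggests alive, and fuzzy suggests dead or infertile. I only suspect that this carries over to gulls, so check it first.

Photograph both ends, and use eggs that hatch to find the age at which the margin becomes reliably sharp. Have novices score margin and vessels separately, blind, on eggs of known status, and compare the fractions of living and dead embryos correctly called. If the margin performs better, make it your instruction, with age-matched examples, an "unreadable" button, and a warning that unseen veins don't mean death.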